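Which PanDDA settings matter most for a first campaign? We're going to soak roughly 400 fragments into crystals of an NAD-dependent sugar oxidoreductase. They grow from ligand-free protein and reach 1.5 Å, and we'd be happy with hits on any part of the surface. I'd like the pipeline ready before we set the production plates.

Compare a few crystals grown with and without NAD before touching any settings, examining density and B-factors around its site. Even at 1.5 Å, loops lacking their cofactor can be disordered and drown PanDDA in false events, so see whether yours are. If the apo loops look solid in every crystal, pilot that form. If both forms look bad, try a different construct or lattice. If NAD tidies up the loops, or you can't compare, give up that pocket and co-crystallize with NAD for the campaign.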